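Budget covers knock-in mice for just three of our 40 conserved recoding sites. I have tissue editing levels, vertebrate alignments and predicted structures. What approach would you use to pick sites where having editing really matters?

I would choose sites where evolution has kept the editable A despite ample opportunity to encode the edited residue directly. High, conserved editing shows that the edited protein may matter, but persistent avoidance of genomic G is better evidence that having both forms matters.

Start with the alignments. Demote sites where several lineages have replaced the editable A with G, after checking that those sequences are genomic and truly orthologous. Do not demote a site just because editing restores an ancestral residue, which shows only that G was once tolerated. Favor sites with a conserved complementary sequence, especially an intronic one, since protein constraint cannot explain that conservation. Individual sites offer few substitutions, and whether conserved recoding sites generally avoid G is disputed, so treat this as a rough ranking. Check that it survives changing the species included and the rule for calling ancestral editing, and keep about ten.

Next, look for substantial, regulated editing, roughly 20 to 80% in a tissue where the gene is well expressed, or a large reproducible difference between tissues. Intermediate bulk levels can reflect a mixture of cell types, so check public sorted-cell data. Use the structures to break ties, favoring pores, interfaces and catalytic regions with confident predictions. They are more reliable for locating a residue than for predicting the effect of changing it.

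Test both protein forms for the best six or so in cells, then choose three with a clear functional difference and a measurable mouse phenotype. If assays are impractical, favor genes with known dosage-sensitive phenotypes. If you mainly want a strong phenotype, include a nearly fully edited site, but remember Gria2 Q/R: losing editing is lethal, yet mice encoding the edited residue are essentially normal.

Check whether the budget means three sites or three lines. The full test compares wild type with both an uneditable and a constitutively edited allele, so with only three lines I would spend two on the best site. The uneditable allele is usually made by disrupting the intronic complementary sequence. Try that change in a minigene first, and confirm normal splicing and expression in the mice, since either could produce a misleading phenotype.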